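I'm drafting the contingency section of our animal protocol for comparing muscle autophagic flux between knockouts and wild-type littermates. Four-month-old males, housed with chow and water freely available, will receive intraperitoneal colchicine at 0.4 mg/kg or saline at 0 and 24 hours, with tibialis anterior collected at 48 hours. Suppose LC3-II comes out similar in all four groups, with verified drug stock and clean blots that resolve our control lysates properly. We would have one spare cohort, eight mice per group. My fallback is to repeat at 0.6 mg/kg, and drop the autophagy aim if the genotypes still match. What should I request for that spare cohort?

Flux is inferred from the rise in LC3-II with colchicine over saline. If all four groups match, even the wild types have shown no measurable flux, so the genotypes have not really been compared. Equal, healthy flux would raise both colchicine groups, and a severe knockout defect should still leave a rise in wild types.

Verified stock and properly resolved controls make inactive drug or failed detection unlikely. That leaves an inadequate block in muscle or too little autophagosome formation for a block to reveal. Underdosing is possible, but 0.4 mg/kg daily for two days is an established regimen for mouse muscle. These mice, however, eat freely, and insulin and amino acids restrain autophagy through mTORC1. Fed muscle can show accumulation, though results differ between laboratories, and a small rise could disappear into variation between animals, concealing a real genotype difference.

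Low basal flux is therefore the likelier explanation, although not a certain one. Raising the dose to 0.6 mg/kg would add toxicity without addressing it, and could spend the last cohort on another uninterpretable result. Fasting should increase the traffic arriving at the block, with the consequence that the comparison becomes one of stimulated flux.

The request should be for the same four groups of eight at 0.4 mg/kg or saline, with food withdrawn from every group for the final 24 hours, water available, and collection at the same time of day. Because fasting adds to the burden of colchicine, specify weight loss and clinical endpoints. Make dropping the aim conditional on a clear colchicine response in wild types together with a closely similar response in knockouts. If wild types again fail to respond, the result should be recorded as inconclusive.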